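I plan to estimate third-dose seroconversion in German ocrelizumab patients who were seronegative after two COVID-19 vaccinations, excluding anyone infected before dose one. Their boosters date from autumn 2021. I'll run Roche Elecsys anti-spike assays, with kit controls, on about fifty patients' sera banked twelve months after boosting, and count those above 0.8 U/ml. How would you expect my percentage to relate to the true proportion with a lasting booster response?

These patients were seronegative after two doses, so it's tempting to credit any later antibody to the third. But twelve months after an autumn 2021 booster takes us to autumn 2022, after Germany's large Omicron waves. The assay detects antibody to the spike receptor-binding domain whether it came from vaccination or infection, and excluding infections before dose one does nothing about that interval.

Would there be enough infections to matter? Plausibly a third or more of the group caught it, as a rough guess. Ocrelizumab blunts responses to infection too, but 0.8 U/ml is a low bar, and true booster responders are probably a minority. For illustration, if ten of fifty had a lasting response and five others seroconverted through infection, you'd report 30% instead of 20%. Fourth doses or antibody products such as tixagevimab with cilgavimab would push the same way, and kit controls can't reveal any of this.

I'd check infection, vaccination and treatment records and run anti-nucleocapsid, bearing in mind that a negative result doesn't exclude infection in B-cell-depleted patients. Sera from about four to eight weeks after boosting would help most, because they would show who responded in the first place.

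As planned, your percentage will probably overestimate lasting booster responses, perhaps substantially, and should be reported as twelve-month seropositivity from any source.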